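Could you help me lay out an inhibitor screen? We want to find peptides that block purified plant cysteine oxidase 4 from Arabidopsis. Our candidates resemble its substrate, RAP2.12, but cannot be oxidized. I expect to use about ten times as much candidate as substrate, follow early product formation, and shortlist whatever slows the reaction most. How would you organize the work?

Screening data like these usually come from letting enzyme sit with a candidate, adding substrate, and comparing the initial rate with that of enzyme that sat in vehicle. With PCO4 and your kind of peptide, that routine gives rates several times the control, so you would be shortlisting from apparent activators. Delivering mimic and substrate together gives little or no enhancement, although timing has not been confirmed as the cause.

Begin with a handful of candidates:

1. Make double-strength enzyme mix with FeSO4 and ascorbate, and double-strength substrate mix with TCEP.
2. Add candidate to the enzyme mix in one arm and the substrate mix in the other. Treat unrelated peptides likewise.
3. Wait six minutes at 25 °C, combine equal volumes, and normalize each arm to its own vehicle control.
4. Measure just-diluted enzyme with and without candidate, since a control that also waits cannot reveal decay.

Correct any decay first. Keep preincubation if the arms agree. If it still boosts rates, try simultaneous addition, with a preincubated arm for slow binders.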